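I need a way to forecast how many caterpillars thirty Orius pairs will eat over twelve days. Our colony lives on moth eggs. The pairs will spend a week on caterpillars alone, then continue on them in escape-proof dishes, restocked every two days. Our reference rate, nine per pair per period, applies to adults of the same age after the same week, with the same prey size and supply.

Runaway larvae being scored as eaten would be most people's concern, but these dishes exclude that.

I pause instead at borrowing a rate for animals that have known two diets, since earlier nourishment can colour later performance. Probiotic E. coli, for instance, can die or multiply in serum depending on the medium they grew in. Orius given eggs every other period takes only about a third as many caterpillars in between, probably by drawing on reserves.

For that to spoil my forecast, though, my bugs would need richer recent meals than the reference bugs. Both have the same week behind them, and eggs never return. This is exclusive feeding, exactly what the rate describes.

I'll simply multiply: thirty pairs × six periods × nine gives about 1,620 eaten. I'll stock the dishes with our usual surplus and rear for the number offered.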